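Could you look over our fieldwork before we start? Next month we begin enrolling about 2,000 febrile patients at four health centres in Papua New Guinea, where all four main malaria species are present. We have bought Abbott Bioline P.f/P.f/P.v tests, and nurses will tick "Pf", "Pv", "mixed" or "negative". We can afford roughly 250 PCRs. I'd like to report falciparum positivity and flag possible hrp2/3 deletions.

Change the form first. Your "Pf" box would absorb malariae and ovale, because their typical result on this cassette appears to be the falciparum pLDH line (T2) on its own. They would also masquerade as deletions.

1. Have nurses tick individual lines and take a dried blood spot before giving drugs.
2. Assign isolated T2 results to "malaria, species unresolved". They belong in overall positivity, but stay out of even interim falciparum totals.
3. Read the HRP2 line (T1), with or without T2, as falciparum, and T3 alone as vivax. Coinfection remains possible.
4. Treat unresolved patients straight away, following national guidance and covering falciparum.
5. Spend your four-species PCRs on that group first. Pursue deletions only where falciparum is confirmed, and bring ovale patients back to assess anti-relapse treatment.
6. Use the remaining PCRs on a sample of other patterns, then compare lines with species. The cross-reaction has not been seen consistently across laboratories, so you need your own check.

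If some remain unconfirmed, present falciparum positivity without them, alongside a clearly labelled figure including them.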